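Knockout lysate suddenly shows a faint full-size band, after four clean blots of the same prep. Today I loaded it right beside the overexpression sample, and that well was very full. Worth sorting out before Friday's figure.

This is almost certainly spillover from the overexpression lane. The same prep was clean four times, and a lysate cannot regain a protein in the freezer. Even a tiny fraction of that very full well would give a faint full-size band. One rerun should settle it, and I can make that the figure blot.

First I'll look at today's image. A band that is stronger on the side facing the overexpression lane points to spillover or signal bleeding across, although an even band doesn't exclude it. I'll also compare exposures using the wild-type signal, in case today's simply went deeper than the earlier four.

For the rerun, I'll load ladder, wild type and knockout at my usual protein amount, using an untouched knockout aliquot if I have one. Today's knockout tube goes in a separate lane, followed by two lanes of sample buffer only, then the overexpression sample diluted 1:10 to 1:20. I'll keep wells no more than two-thirds full, use a fresh tip for each, load the overexpression sample last and start the run promptly. Short and long exposures plus a loading control will cover the figure.

If both knockout lanes are clean, it was spillover and I'm done. If only today's tube shows the band, I contaminated that tube and can discard it. If both show it, I'll try fresh sample buffer and check whether the antibody lot or detection reagent changed, since a more sensitive blot can reveal a cross-reacting band or trace protein. Only if it persists in fresh lysate would I test a second antibody and regenotype the cells.

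Running the gel by Wednesday leaves room for an overnight primary and a quick repeat. If time runs out, one of the earlier clean blots will do, provided it has wild type and a loading control on the same membrane. I'll keep today's image in my records with a note about the overfilled well.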